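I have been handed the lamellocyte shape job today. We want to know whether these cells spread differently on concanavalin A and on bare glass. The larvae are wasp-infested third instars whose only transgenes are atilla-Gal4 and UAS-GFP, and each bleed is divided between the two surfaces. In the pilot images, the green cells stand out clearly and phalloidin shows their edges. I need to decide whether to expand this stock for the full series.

Does the driver matter here? It would if I were expressing a hairpin. Because atilla-Gal4 comes on late and fairly weakly, protein could linger and hide a phenotype, and I would choose Tep4-Gal4, which starts in progenitors and is stronger in lamellocytes. But these animals carry no RNAi construct. Gal4 only has to mark the cells, and I can already see them well. I will expand the stock we have, trace the phalloidin outlines of green cells, and compare area and circularity (4π × area / perimeter²) between surfaces within each bleed.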